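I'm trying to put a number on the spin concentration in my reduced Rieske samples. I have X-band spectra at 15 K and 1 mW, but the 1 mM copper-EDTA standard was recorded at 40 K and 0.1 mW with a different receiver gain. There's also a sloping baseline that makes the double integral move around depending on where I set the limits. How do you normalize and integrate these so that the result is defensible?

First check saturation, because a Rieske center can be partly saturated at 15 K and 1 mW, making you underestimate spins. Run a power series on both sample and standard, and use powers where signal divided by the square root of power is constant. Ideally, rerecord both at 25 to 30 K in matched tubes filled beyond the cavity's active height.

For unsaturated spectra, multiply each double integral by temperature, then divide by the square root of power, linear gain, modulation amplitude and the Aasa–Vänngård g factor (approximately the average g). Correct for summed scans and conversion time too, skipping anything the software already normalized. Your concentration in mM is then the raw Rieske/copper integral ratio times 0.119 for power and temperature, about 1.1 for g, and the copper/Rieske gain ratio, if other settings match. Convert gain from dB using 10^(dB/20).

For the baseline, subtract a matched buffer spectrum, then fit a line through signal-free regions on both sides. Integrate against field, checking that the absorption returns to zero and the second integral plateaus. Sweep wide enough to include the broad high-field feature. If it still drifts, simulate the spectrum and integrate the fit.

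Report spins per protein, with the spread across replicates and reasonable integration limits. An uncertainty of 10 to 20% is realistic.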